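Why would a healthy ball of tumour cells glow more than a drugged one when stained with a supposed stress dye? LysoTracker Deep Red collects in the living outer layers, and the healthy ball has more living tissue. Add up the light, and you have largely measured quantity.

And why might older people with less of a protein in their spinal fluid show freer water movement in brain scans? It could be tissue damage. It could also be enlarged ventricles, diluting the protein while adding fluid to the voxels. In both examples, a bystander property can push up a number that we read as something else.

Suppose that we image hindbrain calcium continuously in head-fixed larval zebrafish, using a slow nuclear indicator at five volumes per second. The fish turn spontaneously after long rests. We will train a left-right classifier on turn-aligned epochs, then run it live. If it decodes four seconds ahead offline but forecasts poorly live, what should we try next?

Those four seconds are also a derived number with a possible bystander. For tissue quantity or ventricle size, substitute the time that the neurons take to forget a state. In simple models, selecting only stretches that end in action turns such memory into a rising accuracy curve, with no forecasting ability required. The live classifier also meets all the similar stretches that end in nothing. We should suspect that our lead measures relaxation time, in which case tuning the classifier could waste months.

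So return to the full recordings. Take past-only windows on a regular clock, label them left, right or no turn within several horizons, and test on held-out blocks at natural frequencies. Next, fit the signal's dynamics and simulate turns released from direction-associated states by an independent random gate. Label shuffling cannot do this job. If the simulation reproduces the ramp, drop the four-second claim and report only the horizons that pass the forward test.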